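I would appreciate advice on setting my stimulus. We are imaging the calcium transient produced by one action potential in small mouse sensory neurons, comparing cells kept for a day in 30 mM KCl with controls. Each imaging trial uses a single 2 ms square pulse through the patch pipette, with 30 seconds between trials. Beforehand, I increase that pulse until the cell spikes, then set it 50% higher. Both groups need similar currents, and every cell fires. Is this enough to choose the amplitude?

Your calibration uses the same brief, isolated pulse as your experiment, and you need only one spike from it. That makes your approach appropriate.

Stopping at the first spike from a square pulse causes trouble when the result is taken as a measure of overall excitability. After prolonged depolarization, a neuron may answer a sudden input normally yet fail during slow or sustained input, probably because sodium channels have time to inactivate. Ramps and long, strong steps are needed to see that. Your trials involve neither slow depolarization nor repeated firing, so proceed as planned.

1. Record at a consistent interval after washout, preferably within an hour, and alternate treated and control coverslips.
2. Allow the same time for the indicator to equilibrate in each cell. Balance the bridge and hold at a common voltage, such as −60 mV.
3. Raise the 2 ms pulse in small, uniform increments until it evokes a full action potential. Repeat that amplitude a few times to confirm it.
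4. Multiply by 1.5, as you do now. The margin protects against modest drift in threshold.
5. Give several test pulses 30 seconds apart. Check that each produces exactly one spike and that fluorescence returns to baseline before the next.
6. Save the voltage trace with every imaging trial. Exclude trials with no spike or an extra spike, applying the same rule to both groups.
7. Recheck threshold and access resistance at the end to confirm that the recording stayed stable.

Those voltage traces will also help you interpret the images, since prolonged depolarization can narrow the spike, and spike width influences calcium entry. In your methods, state that single action potentials were evoked with 2 ms pulses at 1.5 times each cell's threshold current.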